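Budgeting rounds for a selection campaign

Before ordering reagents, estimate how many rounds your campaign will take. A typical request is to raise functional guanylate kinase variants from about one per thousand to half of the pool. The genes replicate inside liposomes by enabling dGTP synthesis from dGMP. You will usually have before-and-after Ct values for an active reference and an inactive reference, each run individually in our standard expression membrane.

1. Do not forecast from the individual runs. In a pool, nucleotides can escape producers despite being charged and let inactive genes replicate, so you would budget too few rounds.

2. Prepare DOPC, DOPE, DOPG, cardiolipin and cholesterol at 35, 25.2, 8.4, 1.4 and 30 mol%. Cholesterol lowers permeability and may roughly double enrichment. Support for that figure is thin, so test the standard membrane alongside, in replicate.

3. Load the references separately, then incubate them individually and pooled 1:1 after the last thaw, with external DNase. Greater inactive amplification upon pooling then identifies cross-feeding without interference from co-encapsulation.

4. Calculate each reference's gain by specific qPCR as E^(Ct_start − Ct_end), where E is the per-cycle multiplier. Favor the membrane with the largest pooled active-to-inactive gain ratio, F, provided it yields enough DNA to continue.

5. Recheck F with premixed DNA, because libraries are loaded that way. Reduce loading if F drops.

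6. Estimate rounds as ln(target ratio/starting ratio)/ln(F), because enrichment compounds. A thousandfold shift takes about ten rounds if F is 2, but five if F is 4.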